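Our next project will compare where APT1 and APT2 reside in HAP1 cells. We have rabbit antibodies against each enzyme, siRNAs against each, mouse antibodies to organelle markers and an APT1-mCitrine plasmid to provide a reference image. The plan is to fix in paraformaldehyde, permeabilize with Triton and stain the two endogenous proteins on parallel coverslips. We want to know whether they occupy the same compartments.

1. Set the mCitrine reference aside. That C-terminal tag causes a Golgi and plasma membrane pattern, whereas untagged APT1 appears mainly mitochondrial.
2. Prepare control and APT1-knockdown coverslips for two treatments. Triton staining can miss endogenous APT1, which SDS and heat reveal mainly in mitochondria, but findings vary among labs and need confirming here.
3. After fixing and quenching, permeabilize one pair as planned. Soak the other for 30 minutes in retrieval buffer (5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0), then hold it submerged at 95°C for 5 minutes. This shows whether preparation changes what you see.
4. Wash, block overnight and stain for APT1 and TOM20, so that mitochondria can be identified.
5. Look for staining lost on knockdown, as that identifies APT1. Retain Triton if it delivers this, and take retrieval if nothing else does. Should both deliver it in different places, fractionate the cells.
6. Validate APT2 against its own knockdown, since it uses another antibody. Then compare the two validated patterns against the same organelle markers.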